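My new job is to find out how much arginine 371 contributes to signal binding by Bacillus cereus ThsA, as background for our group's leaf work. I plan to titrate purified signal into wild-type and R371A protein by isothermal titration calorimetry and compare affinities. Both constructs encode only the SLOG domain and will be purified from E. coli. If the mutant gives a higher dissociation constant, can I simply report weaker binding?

NAD+ loss reports enzyme activity, which need not track signal binding. That matters for full-length ThsA in Nicotiana benthamiana leaves, where R371A depletes more NAD+ than wild type without any ThsB. My constructs, though, have no NADase domain, and I am measuring binding heat in buffer. There is no enzyme for a mutation to release or for a plant metabolite to stimulate. I'll run the usual titrations, subtract heats of dilution, fit the curves and report a higher dissociation constant as weaker binding.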